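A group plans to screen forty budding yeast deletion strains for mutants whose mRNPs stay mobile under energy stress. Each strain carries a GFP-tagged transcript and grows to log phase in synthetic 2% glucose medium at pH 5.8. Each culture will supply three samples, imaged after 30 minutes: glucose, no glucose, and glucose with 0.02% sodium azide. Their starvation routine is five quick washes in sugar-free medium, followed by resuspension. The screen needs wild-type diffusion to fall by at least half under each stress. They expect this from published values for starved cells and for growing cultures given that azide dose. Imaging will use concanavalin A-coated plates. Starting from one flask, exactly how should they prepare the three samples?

Three samples from one flask invite a tidy design, in which I wash everything five times and resuspend in fresh medium containing glucose, no glucose, or glucose plus azide. Handling would then be identical. Yet if that were done perfectly and wild-type diffusion failed to halve, I would expect the azide sample to be the culprit.

These cells ferment, so blocking respiration in 2% glucose need not exhaust their ATP. Much of azide's effect may instead depend on its entering as hydrazoic acid and acidifying the cytoplasm. With a pKa near 4.7, only about 7% is protonated at pH 5.8, compared with over 80% at pH 4. Growing yeast acidify weakly buffered synthetic medium, so the expected response, which comes from dosing growing cultures, probably reflects a lower pH than the recipe states. Fresh medium could cut the permeant dose severalfold. That seems a likely enough failure to design around.

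Unequal handling worries me less, since each stress is then delivered in the way its benchmark implies, and every strain is treated alike. Five washes should leave negligible glucose. Concanavalin A should not alter intracellular diffusion much, although rinsing attached cells with fresh medium would undo the point of keeping their own.

I would split the log-phase flask into three before any washing, harvesting every strain at the same density. The glucose sample stays in its own culture medium and receives a hundredth volume of water. The azide sample stays in that medium too and receives a hundredth volume of 2% sodium azide. Only the starvation sample gets five quick washes and resuspension in sugar-free medium at pH 5.8. Each settles in a coated well in its own liquid, with starts staggered for imaging at 30 minutes. I would first confirm both twofold reductions in wild type, and record each culture's pH at harvest, since poor acidifiers could masquerade as hits. I am fairly confident in this preparation, though the size of the azide response remains an expectation.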